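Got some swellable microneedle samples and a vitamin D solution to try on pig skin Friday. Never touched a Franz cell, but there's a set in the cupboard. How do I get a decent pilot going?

Start with three microneedle cells, three with solution on intact skin and one undosed blank. Beforehand, leak-test the cells, measure their volumes and check your HPLC assay (about 265 nm).

Vitamin D barely dissolves in water, so try PBS with 1% polysorbate 80 as receiver and confirm solubility. Clamp thawed skin, ideally 0.5 mm thick, outer side up. Fill without bubbles, stir and equilibrate to 32 °C at the surface.

Insert arrays on a firm support for 30 seconds. Remount with rigid steel mesh clamped over a washer surrounding each array (try 0.5 mm thick, allowing swelling), since loose weights can let needles lift out under liquid. Dose about 1 mL and cover with foil against light.

Take 200 µL at 0, 0.25, 2, 4, 6 and 24 hours (Saturday), replacing it each time. Check the needles are swollen and still embedded. Extract the washed skin and arrays in methanol too, because the receiver may contain almost nothing.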